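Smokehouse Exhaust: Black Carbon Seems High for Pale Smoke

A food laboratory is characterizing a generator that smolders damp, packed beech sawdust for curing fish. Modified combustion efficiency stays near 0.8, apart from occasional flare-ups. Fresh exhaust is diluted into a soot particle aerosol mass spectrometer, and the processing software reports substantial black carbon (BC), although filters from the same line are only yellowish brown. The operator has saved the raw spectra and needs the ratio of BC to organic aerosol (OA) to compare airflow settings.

Likely cause: The software may be counting C₅⁺ and heavier clusters. In smoldering smoke, these probably come largely from organics charred by the 1064 nm laser, and they can raise apparent BC by an order of magnitude.

Diagnosis: Refit the spectra at high resolution out to C₂₅⁺, resolving m/z 60 into C₅⁺ and C₂H₄O₂⁺. Chart Σ(C₅–C₂₅)/Σ(C₁–C₂₅) versus combustion efficiency. Suspect the artifact if the fraction climbs toward 0.9 and C₅⁺ is prominent.

Remedy: The essential change is to end the BC sum at C₄⁺.

1. Retain only the carbon ions at m/z 12, 24, 36 and 48 for all runs, including flare-ups.
2. Set C₁⁺ from measured C₃⁺ and the calibrant's ratio of the two, which handles organic interference.
3. Recompute the relative ionization efficiency (RIE) using just the retained ions.
4. Apply BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE), with signals expressed as nitrate-equivalent mass and CE as collection efficiency.
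5. Form BC/OA with simultaneous laser-on OA. Borrowing laser-off OA can add roughly a third to the ratio.

What will not work: Trimming the sum to C₁⁺–C₅⁺ leaves the worst offender in place. Sharper fitting and laser-off subtraction also fail, because the excess consists of true carbon ions that arise only while the laser runs.

Verification: The cutoff rests on little evidence and should be confirmed for sawdust. Measure thermal-optical elemental carbon (EC) and organic carbon (OC) across the airflow settings, deducting the vapor collected on quartz behind Teflon from OC. Compare the old and revised ratios with EC/(1.8 × OC), or use a measured OA/OC in place of 1.8. Only the revised ratio should match during smoldering, while both should be reasonable during flaming. Agreement supports the ratio rather than absolute BC. Avoid relying on a single-particle soot photometer, which may char the sample too.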